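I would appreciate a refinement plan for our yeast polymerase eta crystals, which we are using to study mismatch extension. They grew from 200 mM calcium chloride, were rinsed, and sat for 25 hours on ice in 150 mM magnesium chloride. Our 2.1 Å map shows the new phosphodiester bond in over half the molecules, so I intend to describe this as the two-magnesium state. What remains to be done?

The 200 mM calcium in your growth solution stands out. Calcium can still dominate catalytic site A after a day in magnesium. Your new bond records earlier turnover and cannot identify the ion present at freezing, and neither can magnesium at site B.

Before naming the state, model A as 70% calcium and 30% magnesium. Refine these fractions separately from B and product, with ligand-like B-factors and a total no greater than 100%. Evidence for that ratio is narrow and your enzyme may differ, so vary the start and check for anomalous density.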